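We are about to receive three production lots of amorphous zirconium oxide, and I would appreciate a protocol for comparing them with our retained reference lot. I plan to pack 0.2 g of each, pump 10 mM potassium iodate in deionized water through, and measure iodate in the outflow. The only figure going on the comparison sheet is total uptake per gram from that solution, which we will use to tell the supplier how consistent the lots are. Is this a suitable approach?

Yes, it is. Pure concentrated iodate causes trouble when people use it to forecast reusable capacity or behavior in a different feed. With 1 mM iodate and plenty of sulfate, for example, the oxide holds far less and usually strips fully, whereas a pure 10 mM load leaves a tenth to a fifth behind. Your sheet makes no such forecast. It compares total uptake from one solution, and iodate counts toward that total whether or not it would later come off.

What matters most for you is treating every lot alike.

1. Prepare enough 10 mM iodate for all the columns in a single batch, and record its measured concentration and pH.
2. Dry and weigh the four materials in the same way. Pack at least two 0.2 g beds of each, so that you can see how much packing and analysis vary.
3. Pump at the same flow rate and temperature throughout, collecting all the effluent. Continue until its iodate concentration levels off at that of the feed, since stopping at a fixed time could penalize a slower lot.
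4. Rinse each bed with about 15 mL of deionized water, keeping that volume constant, and collect the rinse.
5. Assay the effluent and rinse, and multiply each concentration by its volume. Subtract those amounts from the iodate fed, then divide by the sorbent mass to get uptake in mmol/g.
6. Express each lot's mean as a percentage of the reference mean. Compare the differences between lots with the spread between replicate beds, and repeat any borderline case.

You do not need sulfate, alkaline stripping or regeneration cycles to answer this question. Head the results "total uptake from pure 10 mM iodate" so that readers know what was measured, and run the comparison as you proposed.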